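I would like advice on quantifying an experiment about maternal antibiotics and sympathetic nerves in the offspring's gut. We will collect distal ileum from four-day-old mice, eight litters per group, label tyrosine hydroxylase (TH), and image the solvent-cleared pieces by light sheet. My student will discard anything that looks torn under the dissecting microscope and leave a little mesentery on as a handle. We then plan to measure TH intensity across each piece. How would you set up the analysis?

Your only check on the wall is how it looks under the dissecting microscope. Cleared ileum from mice this young can pass for intact while lacking part of its outer coat. The myenteric plexus sits between the longitudinal and circular muscle, so it goes wherever that coat goes. Your mesenteric handle matters as well, because it carries incoming axon bundles, which fluoresce intensely.

These are observations from images, and their effect on the numbers is unquantified. Bundles may push a reading up. A lost plexus may pull it down, although dim muscle is lost with it, so intensity per volume could hold steady or even rise. In each case you would be comparing different anatomy, which the following procedure addresses.

1. Acquire an autofluorescence channel alongside TH, so that you can see the tissue independently of its nerves.
2. Build a 3D surface from that channel for every piece, including those your student rates as perfect.
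3. Turn each reconstruction through all sides and mark places where the outer wall is absent and the submucosal plexus is exposed. Spend most of your review time here, since this reveals what the bench inspection misses.
4. Select only stretches in which the myenteric and submucosal plexuses are both complete. A damaged piece is still usable if it contains such a stretch.
5. Digitally remove the handle and the incoming bundles from the selection, followed by the mucosa and gut contents.
6. Sum the TH intensity inside what remains and divide by the volume of that same region.

Allow time for manual review, and collect a generous length of ileum because some tissue will be excluded. Apply identical rules to the antibiotic and control litters, drop any piece with no complete stretch, and test the treatment effect on TH intensity per volume of retained wall.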